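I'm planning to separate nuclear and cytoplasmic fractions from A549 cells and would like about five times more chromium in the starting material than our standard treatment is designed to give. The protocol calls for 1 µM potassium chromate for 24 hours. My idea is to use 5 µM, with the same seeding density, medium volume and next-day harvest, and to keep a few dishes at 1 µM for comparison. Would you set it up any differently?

I would use 5 µM as you propose. The time to distrust this sort of scaling is when a one-day value is used to predict cultures that are passaged and redosed for weeks. At 1 µM, such A549 cultures settle at about a third of their day-one chromium, so matching them to a short exposure means measuring both first.

Both of your treatments end at 24 hours. With the duration fixed, uptake between 1 and 5 µM is roughly proportional to concentration, and five times the dose should give close to five times the load.

Seed all the dishes from one suspension, dose them from one stock, and include untreated dishes for background. At harvest, wash them identically, check viability, and record cell number and mean volume. Save a counted aliquot of whole cells before fractionating, as you will need it to calculate recovery anyway. Its chromium amount divided by its total cell volume gives the concentration to report. You can proceed directly to the 5 µM preparation.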